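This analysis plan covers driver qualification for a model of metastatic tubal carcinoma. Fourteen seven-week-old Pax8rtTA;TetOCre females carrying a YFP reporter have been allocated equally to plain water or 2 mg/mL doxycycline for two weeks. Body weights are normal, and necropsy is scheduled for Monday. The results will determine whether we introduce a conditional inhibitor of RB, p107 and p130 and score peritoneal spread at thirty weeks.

The deciding measure will be YFP-positive epithelial cells divided by all keratin-positive cells in never-treated thymus. Thymus, oviduct and ovary will be collected from both arms and scored separately. Sampling only Pax8-expressing organs would mislead, because this driver recombines thymic epithelium without doxycycline despite a clean oviduct, and RB family inactivation there can cause fatal overgrowth within about two months. Published evidence is limited, so we will measure the leak ourselves. Any thymic labeling will trigger a pilot of the cancer genotype, treated and untreated, comparing breathing, thymus weight and histology with Cre-negative littermates through week thirty.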